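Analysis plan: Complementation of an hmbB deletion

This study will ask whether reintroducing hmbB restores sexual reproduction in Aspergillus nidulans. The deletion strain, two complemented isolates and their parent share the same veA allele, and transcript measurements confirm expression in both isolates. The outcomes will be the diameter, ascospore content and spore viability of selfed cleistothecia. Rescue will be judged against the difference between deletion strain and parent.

The primary comparison will use unsealed 9 cm plates containing 40–45 mL of complete agar. Taping restricts oxygen further but, like ordinary unsealed plates, leaves deletion cleistothecia tiny and nearly barren, which would exaggerate rescue. Because supporting evidence is sparse, both alternatives will run as checks.

Perimeter bodies, which can reach normal size, will be analysed separately and their frequency reported. Harvests will fall at two, four and six weeks. Week four will be primary, because abundant spores take four to six weeks to accumulate while viability declines towards zero.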